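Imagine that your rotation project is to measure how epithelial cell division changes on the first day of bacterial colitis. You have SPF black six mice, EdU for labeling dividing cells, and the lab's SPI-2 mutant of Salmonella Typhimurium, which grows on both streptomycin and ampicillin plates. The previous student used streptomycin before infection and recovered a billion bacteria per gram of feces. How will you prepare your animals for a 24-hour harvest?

Give ampicillin, 20 milligrams by oral gavage, 24 hours before you infect. You can do that because your strain already resists it. Why abandon streptomycin? Because with the flora it leaves behind, this mutant can flourish while the tissue stays nearly normal, functional SPI-1 notwithstanding. Ampicillin can bring about a hundredfold more lipocalin-2 on day one. That figure is provisional, so test your own colony. You want fecal lipocalin-2 rising from a low baseline to well beyond 200 nanograms per gram, and you want to see inflamed cecum under the microscope.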